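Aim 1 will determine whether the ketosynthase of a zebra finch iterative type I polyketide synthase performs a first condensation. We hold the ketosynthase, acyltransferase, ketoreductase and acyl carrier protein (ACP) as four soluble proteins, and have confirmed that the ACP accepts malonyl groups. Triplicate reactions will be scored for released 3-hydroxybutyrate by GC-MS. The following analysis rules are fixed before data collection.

Every run, including the first, will contain an *E. coli* holo-ACP arm matched in holo concentration to the finch arm. Excised carriers can load without supporting condensation, and this free-standing carrier may succeed where optimization fails, although evidence for that is limited. We will verify carrier loading and ketosynthase priming in both arms. Product confined to the bacterial arm, and absent with catalytically inactive ketosynthase, will be scored as a competent enzyme with a suspect native carrier. Two negative arms will leave the aim unresolved, cast doubt on the ketosynthase fragment as well, and trigger testing of the undivided enzyme.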